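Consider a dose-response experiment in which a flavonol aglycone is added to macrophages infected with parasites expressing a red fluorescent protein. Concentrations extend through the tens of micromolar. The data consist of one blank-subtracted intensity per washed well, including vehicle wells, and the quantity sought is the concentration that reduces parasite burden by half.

Measured intensity combines parasite light, P, with any flavonol background, B, that outlasts washing and blanking. With vehicle signal V, apparent inhibition is 100 × [1 − (P + B)/V], which falls short by 100B/V points. Since B can grow with dose, the curve may never reach 50%.

Counts contain no B. Therefore, stain parallel cultures, examine 200–500 macrophages each, and calculate I = percentage infected × mean amastigotes per infected cell. Fit 100 × (1 − treated I/vehicle I) for the IC50.

B is not reliably predictable, so use fluorescence only where washed, treated, uninfected macrophages show it is negligible.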